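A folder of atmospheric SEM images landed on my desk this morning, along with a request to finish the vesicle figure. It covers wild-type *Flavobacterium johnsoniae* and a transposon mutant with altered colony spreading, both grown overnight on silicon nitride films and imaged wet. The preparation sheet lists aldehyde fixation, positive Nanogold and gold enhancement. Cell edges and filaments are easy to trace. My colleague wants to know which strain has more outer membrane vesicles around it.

What catches my eye is that the preparation sheet stops at gold, with no membrane stain. That is enough for tracing filaments, but released vesicles stay indistinct, most likely for lack of metal. Scoring this folder could make very different strains appear equal.

I will prepare fresh dishes and carry them through modified NCMIR counterstaining. Its osmium enters the membranes, thiocarbohydrazide recruits a second helping, and uranium and lead raise the contrast further.

This means two days, a fume hood, and room temperature unless I specify otherwise. Distilled water washes follow steps 2, 3 and 5–9, and I will try three at three minutes apiece.

1. I fix in 0.1 M phosphate, pH 7.4, containing 1% paraformaldehyde and 3.5% glutaraldehyde (30 minutes), then rinse.
2. I label with positive 1.4 nm Nanogold at 6 µM (20 minutes).
3. I run the gold enhancement (10 minutes).
4. I wash into 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4.
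5. I add 2% osmium tetroxide with 1.5% potassium ferricyanide in this buffer (20 minutes).
6. I switch to filtered 1% thiocarbohydrazide (20 minutes).
7. I return to 2% osmium tetroxide, now in water (30 minutes).
8. I refrigerate in 2% aqueous uranyl acetate (4 °C, overnight).
9. I stain with 0.4% lead citrate (2 minutes).
10. I image in about 10 mg/mL glucose, which scavenges radicals, using 30 kV and at most about 20,000×.

Before believing that either strain sheds little, I must see purified vesicles, comparing counterstained and gold-only dishes. Stained medium will show me what precipitate looks like, and negative-stain TEM will check for budding.

The figure will give vesicles per cell and per 100 µm². Its legend must say that the fraction missed is unknown and that I counted only material retained within roughly 2–3 µm of the film. Any claim about total release waits for a supernatant measurement.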